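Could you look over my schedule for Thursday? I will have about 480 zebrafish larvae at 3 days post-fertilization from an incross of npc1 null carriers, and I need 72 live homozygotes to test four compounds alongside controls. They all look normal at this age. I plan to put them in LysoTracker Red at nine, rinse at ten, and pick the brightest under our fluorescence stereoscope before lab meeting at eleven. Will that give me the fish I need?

Move your microscope booking to noon. At ten, mutants will be only slightly brighter than their siblings, which outnumber them three to one, so you would plate many normal fish. The useful difference develops as siblings lose the dye and mutants retain it.

1. At nine, rinse twice and stain in 1 µM LysoTracker Red for one hour in the dark. Include a separate dish of known wild types.
2. At ten, rinse three times. **Leave the larvae in dye-free egg water for two hours**, dark and at 28.5°C.
3. At noon, anesthetize small batches in 0.16 mg/ml tricaine and examine the olfactory placodes, just in front of the eyes. If the wild types still glow, change the water and wait longer.
4. Keep larvae whose placodes remain strongly fluorescent, then rinse and plate them.

Your clutch should contain about 120 mutants, and far more positives would suggest incomplete washout. How many mutants this sort misses is not established, so genotype some bright and dim larvae. Later, genotype any fish that a compound appears to rescue.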